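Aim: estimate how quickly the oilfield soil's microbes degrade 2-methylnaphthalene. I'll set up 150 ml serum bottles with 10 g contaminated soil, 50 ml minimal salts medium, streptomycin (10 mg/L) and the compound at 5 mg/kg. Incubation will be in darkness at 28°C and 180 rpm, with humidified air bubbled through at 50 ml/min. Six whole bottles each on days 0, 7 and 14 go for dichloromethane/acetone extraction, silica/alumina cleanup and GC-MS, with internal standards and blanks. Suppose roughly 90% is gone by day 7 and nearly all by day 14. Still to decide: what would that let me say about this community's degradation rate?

Picture a molecule of 2-methylnaphthalene in your bottle. It moves between soil and water, and whenever it is dissolved, it can meet either a microbe or a bubble. Its air-to-water partition ratio is roughly 0.02, so at equilibrium your 50 ml/min airflow strips the equivalent of about 1 ml of water each minute. Humidifying the air conserves water but does nothing to retain the compound.

Could the soil hold it back? With a rough sorption coefficient of 25 to 50 L/kg, your slurry behaves like 300 to 550 ml of water, giving a stripping half-life of about four to six hours. Even if residual oil and incomplete bubble equilibration slowed that tenfold, around 90% could leave within a week. Internal standards added at extraction and blanks would not reveal this loss.

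A molecule that stays meets a community exposed to streptomycin. At 10 mg/L, with much of the antibiotic bound to soil, suppression is probably modest, but it could still shift which bacteria are active.

Your result would therefore show disappearance, probably largely through stripping, and would not give a degradation rate. Use sealed, PTFE-lined bottles with enough headspace oxygen for the soil's demand, or trap and quantify the compound in the exhaust. Include matched sterilized-soil bottles, omit streptomycin if you want the whole community, and sample several times in the first three days. The extra loss in live bottles, after accounting for any vented compound, can then support a rate.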